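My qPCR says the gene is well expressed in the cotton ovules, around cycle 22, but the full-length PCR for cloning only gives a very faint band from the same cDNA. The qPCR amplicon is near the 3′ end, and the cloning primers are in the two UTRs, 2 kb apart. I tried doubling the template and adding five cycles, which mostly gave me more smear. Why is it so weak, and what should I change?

Most likely, little of your cDNA is full length. A 3′ qPCR also counts degraded or incompletely copied transcripts, and cotton's polyphenols and polysaccharides hinder reverse transcription.

Check RNA integrity on a gel and run a qPCR near the 5′ end. A lag of more than about three cycles suggests truncation. If the RNA is degraded or dirty, re-extract with CTAB/PVP and LiCl precipitation. Then reverse transcribe 1 µg with SuperScript IV and oligo(dT) at 50 to 55 °C.

If both ends are abundant, suspect the cloning primers, since UTRs are often misannotated and differ between homoeologs. Test each against an internal primer, and move any failure towards the ORF.

Use fivefold diluted cDNA, a proofreading polymerase, an annealing gradient and 30 to 32 cycles. Failing that, reamplify the excised faint band with nested primers.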